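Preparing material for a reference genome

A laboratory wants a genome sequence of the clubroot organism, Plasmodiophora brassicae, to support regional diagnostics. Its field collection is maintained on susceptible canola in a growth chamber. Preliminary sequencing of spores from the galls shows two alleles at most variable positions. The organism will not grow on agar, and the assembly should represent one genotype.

Although a gall contains many genotypes, the thousands of resting spores inside one host cell are usually nearly uniform, probably because one genotype dominates each cell. A whole cell therefore makes a good starting inoculum. It usually establishes, whereas most single spores fail.

Harvest mature, undecayed galls after about five weeks at 20°C, saving some for parental DNA. Digest chopped tissue in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, shaking gently in darkness at room temperature. Pick sharply outlined, spore-filled cells without leaks or internal boundaries. Wash each through water drops until no free spores remain. Vortex gently with small beads in 100 µL of water for about 12 minutes, inoculate three six-day-old susceptible seedlings in one pot, and harvest five weeks later.

Sequence parent and isolates to at least 40×, using identical filters of depth at least 10 and minor-allele frequency at least 5%. Assemble only an isolate with mixed calls at about 1% or less of called SNPs. Evidence comes from one laboratory, and rare genotypes can escape detection, so call it nearly pure.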